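**Handout: interpreting modified proteins**

A cell that barely responds to peroxide might seem to lack the ion channel TRPM2 at its surface. But human TRPM2 with three HA detection tags on its tail arrives there normally and works poorly, probably because the tags disturb a neighbouring domain needed for opening.

In yeast, internal proteins fused to the blue fluorescent tag mTagBFP2 can show a spurious ring at the cell's edge, for unknown reasons. Green and red tags don't produce it. In both cases, a property of the modified molecule is easily credited to the native one.

**Exercise**

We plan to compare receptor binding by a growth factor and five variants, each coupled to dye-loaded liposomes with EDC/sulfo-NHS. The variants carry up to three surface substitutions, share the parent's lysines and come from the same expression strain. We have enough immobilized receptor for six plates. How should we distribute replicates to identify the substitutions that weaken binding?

**Solution**

Every replicate would examine the protein in the same modified form. If the modification obstructs function, repetition only makes the wrong answer more precise. The liposome linkage corresponds to the tags, and a faint well to the sluggish channel or false ring, although no shared mechanism is implied. A harmless substitution could be scored as a lost receptor contact. Unlike a genetic tag, this linkage has no fixed position, so the remedy begins by giving it one.

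Identical lysines do not ensure equivalent coupling. Other substitutions can abolish the signal of a competent binder, probably by altering how much attaches and which way it faces. How often is unknown.

Put one Avi-tag on all six proteins, away from the binding face, biotinylate with BirA and remove free biotin. Spend one plate titrating them on neutravidin liposomes, starting around 1–4 nM protein with 1 µM lipid. Use the other five for independent loadings at one molar level no higher than the signal peak, with every protein and its blocker-only control on each plate.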